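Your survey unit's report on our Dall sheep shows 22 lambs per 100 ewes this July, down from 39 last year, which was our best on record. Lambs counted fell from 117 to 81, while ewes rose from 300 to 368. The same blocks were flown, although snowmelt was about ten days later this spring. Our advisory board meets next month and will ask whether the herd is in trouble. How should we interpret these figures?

These figures indicate a poor lamb year, but they don't by themselves show a herd in trouble. Dall sheep lamb crops swing widely with spring weather, and you're comparing against your best year. The ratio fell 44% while lambs counted fell 31%, so part of the drop comes from the larger ewe count.

Three things probably contribute.

1. Last year's lambs are now yearlings. From the air, yearlings of both sexes and some young rams are usually classed with ewes. If 50 to 60% of those 117 lambs survived, they would add about 60 to 70 animals too young to have lambs, roughly the whole increase. Against 300 ewes, this year's lambs would give 27 per 100. That is only illustrative, since last year's count would have included yearlings too, and some adults have died.

2. Fewer lambs were born or survived their first weeks. Late snowmelt delays good forage around lambing and commonly reduces the crop, although the survey can't establish the cause.

3. The share of sheep seen may have changed. Lingering snow shifts nursery groups and makes white sheep harder to spot, even within the same blocks.

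Before the meeting, check the report's definition of a ewe. Even if yearlings were tallied separately, a varying share can still end up among the ewes. A tally well below 60 would suggest that, though poor winter survival could also explain it. Add any tallied yearlings to the ewes in every year, so that confusing the two can't move the ratio. A big yearling class will still lower it. Then plot lambs, ewes plus yearlings and that ratio for every survey year, since the long-term average is the fairer benchmark. Similar declines in neighboring ranges would support weather as the cause.

I'd tell the board that lamb numbers were down after a late spring, the ewe count is strong but probably includes many yearlings, and this result alone doesn't justify changing management. A small cohort may mean fewer legal rams in about eight years. Ratios staying in the low 20s or below for two or three years, or a sustained fall in ewes, would be cause for concern, so repeating the survey next July is the priority.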